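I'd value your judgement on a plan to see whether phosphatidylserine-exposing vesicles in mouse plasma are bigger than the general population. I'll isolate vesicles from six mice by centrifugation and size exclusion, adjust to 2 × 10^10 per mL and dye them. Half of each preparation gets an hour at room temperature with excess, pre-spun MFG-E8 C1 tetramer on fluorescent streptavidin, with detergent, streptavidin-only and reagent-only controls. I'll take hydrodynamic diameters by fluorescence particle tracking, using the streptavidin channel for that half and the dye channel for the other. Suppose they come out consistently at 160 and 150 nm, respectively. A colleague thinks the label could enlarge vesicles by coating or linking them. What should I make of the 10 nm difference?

If the conclusion that phosphatidylserine-exposing vesicles are larger proved wrong despite clean controls, the fault would lie in something happening on genuine vesicles. Detergent, streptavidin-only and reagent-only controls establish that the signal is vesicular and specific, but cannot show whether labelling changes size.

Tracking infers diameter from diffusion, so bound protein counts. A 10 nm increase needs a shell only 5 nm thick. Streptavidin alone is about 5 nm across, and the C1 domains add a few more. With excess reagent, a rough increase of 5 to 20 nm is plausible, depending on coverage. Only one half receives this coat, so it could explain the entire difference.

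Linking is less likely. Roughly one particle in six would need to be a doublet to shift the mean this far, while excess tetramer and dilute vesicles discourage bridging. Substantial linking should also produce a large-size shoulder.

The two channels also have different detection limits. Small vesicles carrying few tetramers may be missed, and losing a modest part of that tail could readily add several nanometres. Both this bias and coating would recur in every mouse.

The 10 nm therefore cannot be taken as a native size difference, and the colleague's coating explanation is credible. Measuring both halves in the dye channel would reveal label-induced growth, while comparing channels within the labelled half would show the remaining selection effect. Until then, the supported reading is that both populations are similar in size, with no gross clumping.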